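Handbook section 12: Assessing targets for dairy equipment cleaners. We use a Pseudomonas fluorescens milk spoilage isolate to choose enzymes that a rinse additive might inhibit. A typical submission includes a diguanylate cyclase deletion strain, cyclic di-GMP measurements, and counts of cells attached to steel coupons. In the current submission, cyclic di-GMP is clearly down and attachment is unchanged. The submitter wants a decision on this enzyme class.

1. Find every cyclase by protein similarity, because one deletion cannot exclude the class.
2. Measure cyclic di-GMP and attachment separately in each mutant. Keep those with normal levels, since a minor producer may control attachment. Acinetobacter baumannii biofilm likewise depends on PPK1A, although PPK1B supplies more polyphosphate.
3. Combine deletions if none affects attachment, because copies can substitute for each other.
4. Reject the class only after covering every copy. Evidence across laboratories is mixed, so check any assignment in your isolate by restoring the gene.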